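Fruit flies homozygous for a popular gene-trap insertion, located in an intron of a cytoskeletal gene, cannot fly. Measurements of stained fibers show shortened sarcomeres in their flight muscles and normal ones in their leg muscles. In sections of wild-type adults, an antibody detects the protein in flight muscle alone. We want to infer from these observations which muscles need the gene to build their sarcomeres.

Start from how a defect arises. In a simple model, a muscle normally makes an amount E of protein and develops properly if it has at least T. It needs the gene whenever T > 0.

The insertion leaves the coding exons intact, so splicing around it may preserve a fraction f of normal output. A defect appears when fE < T.

Abnormal flight muscle therefore shows only that its T/E exceeds f, which does not make f zero. Normal leg muscle shows that its T ≤ fE, which fits both no requirement and a modest one. Measuring more flies cannot separate these cases. Setting f to zero can.

Hence, make a heritable deletion that disrupts the coding sequence early, verify protein loss by western blot with a validated antibody, and remeasure both muscles alongside trap and wild-type flies of equal age and background. A new leg defect reveals a shared requirement. Since f has only been inferred, also assay normal transcript and full-length protein in the trap.

Likewise, blank staining shows only that E fell below detection at one time and place. Follow a tagged allele through development in whole fibers.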